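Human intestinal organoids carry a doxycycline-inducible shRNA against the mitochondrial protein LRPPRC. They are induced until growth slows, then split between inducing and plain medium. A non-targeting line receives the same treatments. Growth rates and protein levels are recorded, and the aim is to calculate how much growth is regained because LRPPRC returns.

Write growth as G = f(P) − D × h(P). Here P is the protein level, f is drug-free growth, D is 1 with doxycycline and 0 without, and h is the cost of the drug's inhibition of mitochondrial translation.

Withdrawal raises P from a low level L to a recovered level R and sets D to zero. The gain is therefore f(R) − f(L) + h(L).

Controls at the normal level N gain h(N). Subtracting gives the interaction, f(R) − f(L) + h(L) − h(N). If deficient organoids are more drug-sensitive, this is positive even when no protein returns.

Holding D at 1 and restoring P instead gives [f(N) − h(N)] − [f(L) − h(L)], a contrast in which only the protein changes.

Accordingly, randomize slowed cultures to empty vector or shRNA-resistant LRPPRC titrated to near-normal expression, keep doxycycline unchanged, and compare growth. Retain withdrawal as a secondary arm.

Whether h(L) exceeds h(N) is uncertain, as evidence is sparse and differs among laboratories. Check by measuring doxycycline's effect on normal organoids and ones depleted by another method.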